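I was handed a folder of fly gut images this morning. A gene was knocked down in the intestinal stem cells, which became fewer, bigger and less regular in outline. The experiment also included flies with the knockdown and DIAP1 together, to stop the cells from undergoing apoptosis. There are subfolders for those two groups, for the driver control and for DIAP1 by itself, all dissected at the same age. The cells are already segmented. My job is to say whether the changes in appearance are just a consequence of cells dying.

I need to decide what a full rescue would look like. It might not look like the driver control, because DIAP1 itself can make these cells larger. Larger cells also tend to be more convoluted in any genotype. That makes the DIAP1-only folder my baseline, and it means that a plain comparison of average shapes could mostly reflect how many big cells each group has.

I'll start by checking that DIAP1 reduced the cell loss, since an ineffective block tells me nothing. From the masks I'll extract area, major axis divided by minor axis, and form factor, which is 4π × area/perimeter². I need the axis ratio because stretching lowers form factor just as folding does.

Area comes next. I'll overlay the four distributions and ask whether the combined group goes beyond DIAP1 alone. Only that excess would support enlargement independent of apoptosis. If both are enlarged alike, I must write "inconclusive".

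Then I'll graph form factor against area and get Spearman's coefficient for each genotype. These effects haven't been widely tested, so I want to see them in our own flies. If sizes differ and shape follows size, I'll keep an area band common to all groups, check that sizes really are comparable inside it, and note how many cells remain. Big control cells may be scarce.

Each gut will contribute one median from that band to Mann–Whitney tests. The combined group against DIAP1 alone tells me whether the defect persists. The combined group against knockdown alone tells me whether anything was rescued. Afterward I'll move the band's edges to see whether the answer holds, and report the all-cell analysis beside it, since the knockdown may truly cause growth.

I'll call apoptosis an unlikely main cause only if the two knockdown groups are similarly misshapen at equal size, and both are worse than DIAP1 alone. Even then, the cells could be dying in another way.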